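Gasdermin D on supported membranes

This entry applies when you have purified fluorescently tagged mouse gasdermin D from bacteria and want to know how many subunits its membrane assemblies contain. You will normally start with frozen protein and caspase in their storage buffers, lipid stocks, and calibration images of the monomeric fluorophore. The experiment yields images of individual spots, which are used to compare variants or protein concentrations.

Keep reducing agents out of the dilution and incubation buffers, and count spots before you size them. At 2 nM protein, a routine 1 mM dose of DTT, TCEP or 2-mercaptoethanol can remove much of the membrane-bound signal.

1. Make fresh neutral HEPES-buffered saline and read both stock labels. Each stock contributes its reductant concentration divided by its dilution factor, so 5 mM diluted 200-fold leaves 25 µM. Exchange the buffer if needed, because we know of no safe threshold. Peroxide offers no benefit.

2. Check the batch for S-acylation, since the cysteines you meant to protect may already be modified, especially Cys192. Treat with N-ethylmaleimide to block free thiols, then with hydroxylamine to break thioesters. Capture the new thiols and immunoblot. Omitting hydroxylamine reveals background, and C192A tests the site. Identifying the fatty acid takes mass spectrometry.

3. Mix 2 nM cleaved protein with liposomes of phosphatidylcholine plus 1 mol% PI(4,5)P2, wait one hour, and make the bilayer. Even acylated protein needs anionic lipid to bind well. Thin out crowded samples after the incubation, because diluting earlier changes the sizes formed.

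4. Prepare an uncleaved control and a control with 1 mM reductant. Both should give fewer spots. Experience elsewhere is mixed, so confirm the reductant effect on your own batch, and titrate any amount you cannot avoid.

5. Record spots per area, corrected for dilution. Protein that fails to insert can wash off, and a brightness histogram will not reveal its absence.

6. Fit brightness with Gaussians spaced at integer multiples of the monomer value, and correct for nonfluorescent tags to avoid undercounting. Expect chiefly two or three subunits at 2 nM and more at 20 nM.

7. Assess function separately, because cysteine mutants can reach normal density yet permeabilize poorly. Equally, good leakage from concentrated protein in a reducing buffer does not qualify that buffer for imaging.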